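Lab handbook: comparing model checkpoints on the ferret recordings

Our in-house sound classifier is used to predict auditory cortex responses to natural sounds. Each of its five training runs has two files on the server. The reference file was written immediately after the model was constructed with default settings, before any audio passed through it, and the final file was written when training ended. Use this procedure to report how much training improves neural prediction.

1. Subtract each run's reference score from its final score, and read the difference as the benefit of training. Such a gap can be inflated when the reference is made by shuffling trained weights, which can destroy stimulus information. Our reference files hold the default initialization, with no learned weights or normalization statistics, so they need no replacement or correction.

2. Obtain both scores with identical preprocessing, time lags and held-out sounds, fitting a separate regression for each file. This keeps differences in the analysis from being mistaken for effects of training.

3. Include the routine regression on the classifier's own input. Early reference layers should score about the same, because default weights usually pass on most of what they receive.

4. Report the mean difference and its spread over all five runs, since a single seed may be unusually good or poor.

5. Show the best spectrogram baseline alongside, choosing on validation data and including cochleagram and log-mel candidates. Readers can then see what the classifier adds to simple acoustic features.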